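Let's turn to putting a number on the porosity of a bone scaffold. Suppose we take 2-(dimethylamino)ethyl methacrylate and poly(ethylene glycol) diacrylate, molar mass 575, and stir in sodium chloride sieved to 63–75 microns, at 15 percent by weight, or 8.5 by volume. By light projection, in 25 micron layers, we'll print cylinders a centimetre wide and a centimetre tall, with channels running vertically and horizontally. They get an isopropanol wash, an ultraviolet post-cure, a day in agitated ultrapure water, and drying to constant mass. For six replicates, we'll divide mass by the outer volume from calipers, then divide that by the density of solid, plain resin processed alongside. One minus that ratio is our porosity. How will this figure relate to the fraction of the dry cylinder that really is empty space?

Our figure should be close to the true empty fraction of the dry cylinder. It measures total porosity, counting the printed channels and the cavities left by the salt, whether or not they connect to the outside. Dividing our mass by the density of plain resin gives the volume of polymer, and the rest of the outer volume is empty space. Because the reference has been washed, cured and dried alongside, its density should match that of the scaffold walls.

This assumes that we are weighing only polymer, so we should ask whether the salt can get out. At 8.5 percent by volume, the crystals are too sparse to form a connected network, and most will be enclosed in resin. In a water-repelling polymer, many would stay there. Our network, however, is made from two hydrophilic components and swells in water, so water can reach a buried crystal and the ions can diffuse out through the polymer itself. As a rough estimate, a day is enough to clear salt to a depth of half a millimetre to a millimetre or more. With channels running in both directions, the distance that matters is half the thickness of a wall, so for ordinary walls of about a millimetre or less, we expect most of the salt to leave.

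A small remainder would hardly move the result. Salt is about twice as dense as the resin, so keeping all of it would make the walls roughly 8 percent denser than we assume, and a true porosity of 50 percent would read as about 46. Keeping a tenth of it would lower our figure by less than half a percentage point.

We can therefore report the mean and standard deviation of our six cylinders as a good estimate of total dry porosity.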